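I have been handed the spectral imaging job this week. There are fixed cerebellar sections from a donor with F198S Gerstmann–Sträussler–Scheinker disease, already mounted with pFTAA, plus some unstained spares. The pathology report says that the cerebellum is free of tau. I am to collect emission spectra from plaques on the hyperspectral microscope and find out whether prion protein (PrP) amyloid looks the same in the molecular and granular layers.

A quick average of the bright pixels could give me an amyloid-β (Aβ) spectrum labelled as PrP. In this variant, pFTAA can skip the cores and light their surroundings, probably co-deposited Aβ. Having no tau does nothing to exclude that. I will first map cores on adjacent spares with thioflavin S and a mid-region PrP antibody, then check the rims by Aβ double labelling. Cores and rims get separate regions of interest. If confirmed cores stay dark, I will report that they are amyloid from which pFTAA gives no usable spectrum.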